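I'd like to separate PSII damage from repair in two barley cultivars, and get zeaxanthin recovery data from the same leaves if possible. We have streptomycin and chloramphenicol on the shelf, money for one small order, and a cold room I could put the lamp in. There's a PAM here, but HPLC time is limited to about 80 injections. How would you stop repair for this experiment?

I'd spend the order on lincomycin. It blocks chloroplast translation, and therefore D1 replacement, with fewer side effects than your other options. Chloramphenicol can accept electrons from PSI and promote superoxide formation, while streptomycin is less well validated for this. Cold slows repair, but also slows zeaxanthin epoxidation and can photoinhibit PSI in barley, so stay at growth temperature.

Cut leaves under water and stand them in 3 mM lincomycin or water for about three hours at 10 to 20 µmol photons m⁻² s⁻¹, with gentle airflow to drive uptake. Dark-adapt for 30 minutes and measure Fv/Fm, then try 1,000 to 1,500 µmol for one to two hours, aiming for a 30 to 50% fall with lincomycin. Watch leaf temperature, and let them recover at 10 to 20 µmol in the same solutions. Read Fv/Fm after exposure and at 1, 3 and 6 hours, always after the same dark interval. The decline with lincomycin estimates damage, and the difference from water estimates repair.

Pilot this with the PAM alone, comparing 3 and 6 mM in both cultivars, since unequal uptake could masquerade as a cultivar difference. Use the lower dose if both give the same decline and block slow recovery. Some early recovery from relaxing quenching is normal. Include low-light lincomycin controls, which should stay near 0.8.

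For HPLC, two cultivars, two treatments, four plants and four times make 64 injections, leaving 16 for standards and repeats. Sample before light, at its end, and at 1 and 3 hours. Take small pieces from each leaf working from the tip down, keeping the PAM spot below them so its supply stays intact. Freeze the end-of-light pieces in liquid nitrogen immediately, before dark adaptation.

Use the water leaves to compare normal zeaxanthin recovery. Although the epoxidase is nuclear-encoded, streptomycin can slow epoxidation even after mild stress that leaves Fv/Fm the same as in controls. This may be an indirect result of blocked repair, so lincomycin could do it too, though that is uncertain. Check for a slower fall in de-epoxidation than with water, and don't assume that retained zeaxanthin reflects the amount of damage.

If the order falls through, use chloramphenicol at about 1 mM with matched ethanol controls, and treat the damage rates as possible overestimates.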